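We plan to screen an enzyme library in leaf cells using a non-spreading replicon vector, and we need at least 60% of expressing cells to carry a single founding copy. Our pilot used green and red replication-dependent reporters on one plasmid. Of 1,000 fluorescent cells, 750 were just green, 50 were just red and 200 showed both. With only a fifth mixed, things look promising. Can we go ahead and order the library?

Hold the order, because this pilot probably misses your target. Your decision depends on founder number, and green dominates so strongly that many green-only cells will contain several green founders. Sharing a plasmid has not made the reporters establish equally.

First, recover the Poisson means from all three counts. Green contributes ln(1 + doubles/red-only) = ln(5) = 1.61, and red contributes ln(1 + doubles/green-only) = 0.24. Thus λ is about 1.85, with a red share of 13%.

Next, calculate the fraction of expressing cells with exactly one founder, λ/(exp(λ) − 1). It is about 35%. Treating the colours as equal would give λ = 4 artanh(0.20) = 0.81 and a falsely reassuring 65%.

Then repeat the pilot with separate plasmids, as your library will be delivered, across a tenfold dose range. Estimate the share afresh each time and bootstrap whole plants. Dilution may help little if delivery is not limiting. These predictions assume independent founders and cover only detectable lineages, so choose conditions that clear 60% comfortably.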